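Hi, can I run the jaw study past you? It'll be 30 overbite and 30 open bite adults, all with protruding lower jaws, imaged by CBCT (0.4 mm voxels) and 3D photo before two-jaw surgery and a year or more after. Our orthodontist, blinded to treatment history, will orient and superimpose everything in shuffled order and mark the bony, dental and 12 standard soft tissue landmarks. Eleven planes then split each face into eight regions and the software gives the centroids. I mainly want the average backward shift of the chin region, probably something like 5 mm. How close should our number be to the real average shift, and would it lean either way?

The things to check are whatever touches the chin or its image, and whether it acts differently before and after surgery, since a constant offset cancels in the subtraction.

Landmarking also sets your region boundaries, so a slightly misplaced point moves a centroid even when the face hasn't changed. Orientation and superimposition add similar jitter. However, even a rough 1 mm error in each patient's shift contributes only about 0.13 mm to the mean of 60, or 0.18 mm per group. To distort a 5 mm result appreciably, placement would need to drift consistently between visits by around a millimetre. Fixation plates will reveal which scans are postoperative, but with standard landmarks, shuffled order and computed centroids, that much drift is unlikely.

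Positioning can also deform what it holds. A CBCT chin cup, if used, presses on soft tissue, and forcing the lips closed tightens the mentalis, especially in open bite patients. But the 3D photo records the skin without a support, and the usual relaxed lips and seated bite should leave little systematic effect across a whole region.

Brackets and plates also produce streaks in CBCT. These mainly affect the teeth and nearby bone, well away from the cranial base and forehead normally used for registration. That fit draws on many points, so the 0.4 mm voxels impose no directional error either.

I would expect your number to fall within roughly 0.3 to 0.5 mm of these patients' real average shift, with no meaningful lean either way. A true 5 mm should read about 4.5 to 5.5 mm. As an estimate for similar patients generally, allow roughly ±1 mm, assuming individual shifts have a standard deviation of 3 to 4 mm. At a year or more, it represents the settled change, including any relapse, and your plan should measure that well.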